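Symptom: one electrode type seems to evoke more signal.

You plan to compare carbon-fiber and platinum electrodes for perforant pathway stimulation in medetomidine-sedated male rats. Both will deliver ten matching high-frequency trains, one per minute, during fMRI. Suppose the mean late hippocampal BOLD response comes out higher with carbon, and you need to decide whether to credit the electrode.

Check what each mean contains. In these rats, identical perforant pathway stimulation produces either a short first response or one that long outlasts the train. With fimbria/fornix stimulation, the long-lasting sessions also have larger late hippocampal responses. If that carries over, a chance surplus of them would flatter either electrode.

1. Conceal electrode type. Normalize each stimulated-side dorsal hippocampal trace to its initial baseline and overlay the traces.
2. Mark whether each first response recovers before the second train. Score repeat scans afresh, because animals can switch.
3. Report both counts for each electrode.
4. Calculate 100 × (signal / baseline − 1) against the 12 seconds preceding each train, and average trains five to ten per session.
5. Compare the two classes among sessions with your standard electrode.

Pool if only one pattern appears or the classes agree closely. If they differ, or sessions are too few to judge, compare electrodes within a class. That restriction is not a proven improvement and can mislead if electrode type influences the pattern, so put the all-session comparison beside it.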